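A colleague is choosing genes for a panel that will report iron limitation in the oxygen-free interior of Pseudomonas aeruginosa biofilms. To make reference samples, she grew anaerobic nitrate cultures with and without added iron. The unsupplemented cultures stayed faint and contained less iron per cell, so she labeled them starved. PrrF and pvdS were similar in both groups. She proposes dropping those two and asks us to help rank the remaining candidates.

The ranking should wait, because her reference cells probably never mounted a starvation response. Under nitrate respiration, iron omission can halt growth and lower cellular iron while leaving these transcripts almost unchanged. She risks discarding good markers and selecting markers of arrest.

She should rebuild the reference with the Fe(II)-binding protein calprotectin, which generally preserves growth and strongly induces both genes. The medium should contain 10 mM nitrate, 1 mM calcium, 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese, and 0.1 µM each of copper and nickel. Replete inocula should start at OD600 0.05 and grow anaerobically in acid-washed glass for around 8 hours at 37°C.

Since laboratories do not all agree, she should compare buffer alone with 10 and 20 µM protein, taking the lowest dose that gives PrrF induction and increasing viable counts. Once feoB and phuR confirm the response, she can rank candidates against the buffer control. Genes that track znuA or mntH2 need separate validation, as calprotectin also captures zinc, manganese, and nickel.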